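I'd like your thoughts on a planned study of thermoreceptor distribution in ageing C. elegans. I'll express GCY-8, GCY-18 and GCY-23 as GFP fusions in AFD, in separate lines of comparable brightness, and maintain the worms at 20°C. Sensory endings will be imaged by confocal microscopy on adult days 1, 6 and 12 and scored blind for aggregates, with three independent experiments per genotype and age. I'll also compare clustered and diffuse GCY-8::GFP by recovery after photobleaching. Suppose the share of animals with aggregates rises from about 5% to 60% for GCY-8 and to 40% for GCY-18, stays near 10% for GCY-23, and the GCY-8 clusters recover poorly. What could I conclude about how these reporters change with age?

One possibility to weigh is that GFP itself clumps in old neurons. Your GCY-23 line argues strongly against that as the main explanation: it puts the same tag in the same sensory ending at comparable brightness, yet stays near 10%. A general effect of GFP, or of age-related autofluorescence, should appear in all three lines and cannot readily produce 60% and 40% in just two.

Poor recovery after bleaching also needs a little care, because the fine microvilli of AFD could restrict exchange even for unaggregated protein. Diffuse GCY-8::GFP in the same compartment controls for much of that, provided it recovers clearly better with a similar bleached area.

You could conclude that the GCY-8 and GCY-18 reporters increasingly form clusters with age, GCY-8 in the larger share of animals, while the GCY-23 reporter is largely spared. The difference therefore depends on the cyclase attached to the tag. The GCY-8 clusters exchange slowly with their surroundings, consistent with aggregates or other immobile assemblies, although you would not have shown this for GCY-18. Whether the untagged proteins do the same at native levels, and whether clustering impairs thermosensation, are separate questions.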